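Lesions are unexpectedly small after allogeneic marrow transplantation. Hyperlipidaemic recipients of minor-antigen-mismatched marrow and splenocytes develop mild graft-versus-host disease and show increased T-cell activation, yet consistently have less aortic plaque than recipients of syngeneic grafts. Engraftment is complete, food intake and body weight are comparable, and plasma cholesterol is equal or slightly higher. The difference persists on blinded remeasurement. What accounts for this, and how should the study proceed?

The reduction is probably real, but it cannot yet be attributed to graft-versus-host disease (GVHD), because the groups differ in donor genetics as well as alloreactivity. Three explanations deserve testing, in this order.

1. The donor marrow may be less atherogenic. Plaque macrophages become largely donor derived, and strains differ in monocyte recruitment and lipid handling. Grafts from a resistant strain such as BALB/b can therefore give less plaque than B6 grafts even while their T cells worsen disease. This may not hold in every setting, so check whether protection persists with T-cell-depleted allogeneic marrow alone, which is the proper control for GVHD.
2. GVHD may reduce the cells that build plaque. Even mild disease can suppress marrow output and B-cell recovery despite complete chimerism and activated T cells. Protection should then require donor T cells and track with low absolute counts, in which case a lower T-cell dose is worth trying.
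3. Lesions may differ in character or lipid supply. Alloimmunity can produce cellular, lipid-poor lesions that Oil Red O underestimates, while total cholesterol can conceal a shift towards HDL or very large particles. Intimal area measurements and lipoprotein fractionation address these possibilities.

Existing material should be examined first. Root sections can be stained for CD68, CD3 and collagen, with attention to the coronary arteries, and stored plasma can be assayed for apoB and triglycerides.

The decisive experiment has four arms: syngeneic and allogeneic T-cell-depleted marrow, each with and without purified donor T cells. The primary comparison is allogeneic marrow with versus without T cells, while the syngeneic pair checks that any T-cell effect requires a mismatch. A reasonable starting point is five million marrow cells, a T-cell dose matching the present splenocyte inoculum, four weeks of recovery and twelve weeks of diet. About 15 mice of one sex per arm will detect a pairwise difference of roughly one third at a 30% coefficient of variation, although testing the interaction needs more. Monocytes, B cells and cholesterol should be measured monthly, since terminal values can miss early differences.

If donor background explains the result, the two marrow-only arms will differ, and allogeneic T cells may still increase plaque above their own baseline. If protection appears only with allogeneic T cells, it merits confirmation in a second strain pairing as a finding in its own right.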